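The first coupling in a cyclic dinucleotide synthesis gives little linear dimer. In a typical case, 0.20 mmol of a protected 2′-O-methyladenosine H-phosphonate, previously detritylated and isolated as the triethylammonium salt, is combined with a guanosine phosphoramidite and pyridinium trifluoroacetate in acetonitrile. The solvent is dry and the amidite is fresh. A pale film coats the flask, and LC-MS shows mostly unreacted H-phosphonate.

The likely cause is that the salt has not dissolved. Check a little in dry acetonitrile at 0.1 M. If solid persists, postpone activator screening and reinstate the acid and pyridine step normally used for detritylation, as long as the protecting groups are compatible.

1. Stir 0.20 mmol of salt for 10 minutes with 2.4 mL of dichloromethane, 36 µL of water and 2.4 mL of 6% dichloroacetic acid in dichloromethane.
2. Add 0.29 mL of pyridine, concentrate, and dry by three evaporations from anhydrous acetonitrile.
3. Leave the residue unpurified to retain pyridinium dichloroacetate, the presumed activator. Verify that it dissolves in 0.5 mL of dry acetonitrile.
4. Introduce 0.26 mmol of amidite in acetonitrile to give 2 mL in total. Stir for 10 minutes at room temperature, omitting the pyridinium trifluoroacetate.
5. Oxidize for 30 minutes with 0.60 mmol of tert-butyl hydroperoxide.

How widely this remedy works is unknown. Verify it before oxidation by phosphorus NMR, which should show the triester near 140 ppm and the H-phosphonate near 0–6 ppm.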